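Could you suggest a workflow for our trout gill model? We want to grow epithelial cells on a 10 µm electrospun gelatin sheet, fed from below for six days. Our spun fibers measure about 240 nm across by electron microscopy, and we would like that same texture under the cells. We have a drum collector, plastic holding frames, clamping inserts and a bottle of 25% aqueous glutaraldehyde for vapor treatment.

Cover the drum with about 175 µm of polyvinylpyrrolidone (PVP) fibers before you spin any gelatin. Your frames would ease handling, but moisture from the glutaraldehyde solution could still swell and merge the fibers. PVP apparently draws off that moisture, slumping into a soluble film while the gelatin retains its texture.

Start with 10% w/v PVP (1.3 MDa) in ethanol at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity. Deposit the gelatin directly on it and store in a desiccator.

Give the joined layers 90 minutes over your glutaraldehyde at room temperature, in a closed vessel in the hood. Fit them into the inserts dry, gelatin toward the cells, without flexing the brittle backing. Mount before any ethanol disinfection, which also dissolves PVP. Immerse to remove the backing, then follow with four hours in 2 M glycine, two buffered saline washes and equilibration in medium.

The protective mechanism is only inferred. Run an unbacked sheet alongside, remeasure your fibers, and confirm that a spare insert lasts six days.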